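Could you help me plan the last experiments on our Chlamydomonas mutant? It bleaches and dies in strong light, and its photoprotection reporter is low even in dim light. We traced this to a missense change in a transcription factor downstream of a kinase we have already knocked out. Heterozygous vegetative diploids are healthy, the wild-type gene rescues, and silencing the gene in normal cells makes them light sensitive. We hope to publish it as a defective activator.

Start by moving your silencing construct into the mutant. Your results so far also fit a switchable factor frozen as a repressor, because constant repression and simple absence would both leave cells unprotected.

Run mutant and wild type with the construct or empty vector, and check depletion. Watch the reporter separately from survival. Its recovery would show that the altered product causes the defect, even if cells still bleach.

Next, make two independent knockouts. Compare diploids carrying every pairing of wild-type, missense and null alleles. If missense/missense and missense/null fare worse than null/null, you have a harmful activity.

Use the knockouts to establish the normal role. Measure several native targets against wild type in dim and strong light, looking for lost induction. Then remove the factor from your kinase knockout. If low basal expression rises, and falls again on complementation, the unsignaled factor represses. Both findings together support a switch.

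Loss of function stands if verified silencing gives no reversion and the allele is never more severe than a knockout. Leave it unclassified until then.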